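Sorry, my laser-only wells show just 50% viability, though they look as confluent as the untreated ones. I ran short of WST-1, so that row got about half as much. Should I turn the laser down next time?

No, leave the laser where it is for now. The halved WST-1 is much the likeliest explanation, because colour development depends on how much reagent is present, and your cells look as confluent as the controls. That row can't be compared with the others, and doubling its readings won't reliably rescue it.

1. If the plate is still in culture, wash the laser-only and untreated wells and run a live/dead stain or trypan blue count. Similar viability points to the reagent.
2. Repeat at the same laser setting with at least three wells per group. Make one master mix, usually 10 µL WST-1 per 100 µL medium, with 10% spare.
3. Incubate all wells for the same time, typically one to two hours, then read at about 450 nm and subtract a cell-free blank containing the same mix.

Include sham wells that spend equally long outside the incubator, since confluent cells can still be metabolically stressed. If sham and laser-only wells both read low, shorten the handling time. If only the irradiated wells do, measure the medium temperature during exposure and reduce the power or duration, particularly if it exceeds about 41 °C.

Should you run short again, assay fewer wells from every group at full reagent concentration.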